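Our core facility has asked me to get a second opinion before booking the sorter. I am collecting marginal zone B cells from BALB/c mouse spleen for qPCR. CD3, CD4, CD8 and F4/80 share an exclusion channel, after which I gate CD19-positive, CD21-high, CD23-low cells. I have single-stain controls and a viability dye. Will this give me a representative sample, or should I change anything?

You can book the sort with that panel. Excluding CD4-positive events causes trouble in rat spleen, where most marginal zone B cells carry CD4 and many would be thrown out with the T cells. Your animals are BALB/c mice, and mouse marginal zone B cells are CD4-negative, so the antibody can stay.

Set compensation with your single stains, select live singlets that are negative in the exclusion channel, and apply your CD19, CD21 and CD23 gates. Rerun a little of the sorted material to confirm purity before extracting RNA.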